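Old rat brain slices can be mistaken for lastingly poor at weakening their synapses. That ability emerges over hours after cutting, more slowly in aged tissue, possibly because of calcium changes. Even groups tested simultaneously show a gap that later shrinks.

A TANGO2-family protein can be mistaken for a nonbinder, because its absorbance peak with oxidised heme takes hours to develop. Titrating more concentrations doesn't help if every tube is read just as early.

Careful design cannot rescue a measurement made before the response develops.

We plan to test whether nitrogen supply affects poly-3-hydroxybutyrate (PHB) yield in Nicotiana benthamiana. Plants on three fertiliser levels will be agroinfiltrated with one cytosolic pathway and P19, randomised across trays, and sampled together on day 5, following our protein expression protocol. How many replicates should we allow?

This plan also borrows a faster assay's endpoint, where slow producers resemble nonproducers.

- Simultaneous sampling matches the equally rested slices.
- Extra plants match the extra tubes.
- Polymer matches the late response.

Any number of replicates could return blanks, wrongly suggesting that nitrogen is irrelevant.

Cytosolic PHB can be undetectable on days 3–5 although expression peaks then, probably because accumulation is slow. Allow about ten biological replicates per level, plus pathway-free controls. Re-infiltrate the same areas with fresh cultures on day 5 and harvest on day 13. Keep both steps, as waiting alone is untested, and confirm quantifiable polymer before comparing levels.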